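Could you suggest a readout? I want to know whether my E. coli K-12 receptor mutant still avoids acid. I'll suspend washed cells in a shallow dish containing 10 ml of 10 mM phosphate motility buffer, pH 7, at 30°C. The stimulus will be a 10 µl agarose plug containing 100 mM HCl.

A one-off dose can change the background as well as create a gradient, confusing two responses. That is probably why Helicobacter pylori mutants can lose their band after an acid bolus yet still flee a local source. Assigning receptors there takes immediate filming at steady bulk pH, with combined deletions.

But that confusion requires enough acid to shift the whole dish. Yours mixes to 0.1 mM against 10 mM buffer, moving the pH by only a few hundredths.

Go ahead with a conventional endpoint. Run mutant and wild type at equal density, with the usual acid-free plugs, and photograph after several minutes. Compare the clear zones and surrounding bands across three cultures.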